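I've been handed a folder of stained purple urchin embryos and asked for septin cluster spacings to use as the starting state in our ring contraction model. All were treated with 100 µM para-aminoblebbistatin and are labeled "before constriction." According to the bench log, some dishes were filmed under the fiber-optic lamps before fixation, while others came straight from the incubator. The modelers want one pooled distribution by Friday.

I should build the distribution only from dishes kept dark until fixation. Photostable or not by reputation, this drug can lose its hold after 5–7 minutes of intense white light, with no washout, and constriction follows promptly. Pooling could put already contracting rings into the model's starting state. I'll sort by light history first, setting aside filmed and undocumented dishes. Since the exposure threshold is unknown, I can't assume short movies were harmless. I'll check the filmed group for tighter bands and request dark-held, dimly fixed replacements if needed.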